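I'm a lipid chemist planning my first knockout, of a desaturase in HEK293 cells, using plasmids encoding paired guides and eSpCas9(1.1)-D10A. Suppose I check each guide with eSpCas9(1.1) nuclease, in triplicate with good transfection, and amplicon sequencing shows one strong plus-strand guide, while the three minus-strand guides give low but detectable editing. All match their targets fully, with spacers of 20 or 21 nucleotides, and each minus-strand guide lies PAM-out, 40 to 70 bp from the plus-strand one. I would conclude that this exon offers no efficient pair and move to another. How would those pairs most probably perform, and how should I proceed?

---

What matters here is how often two nickases together disrupt the exon, whereas the screen records how often each nuclease leaves an indel alone. Triplicates and good transfection make noise or delivery an unlikely explanation for the weak guides. Geometry doesn't worry me much either, since PAM-out sites 40 to 70 bp apart suit D10A.

Could the weak guides simply be unusable? eSpCas9(1.1) gains specificity by weakening its hold on the displaced DNA strand, which makes it less forgiving of marginal guides, including some with 21-nucleotide spacers. But all three match fully and edit detectably, so they are expressed, load and find their targets. Their difficulty could well lie in unwinding the DNA far enough to trigger cleavage.

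Abandoning the exon then assumes that a guide stays just as weak beside a strong partner, and nothing in the screen tests that. A nickase binding and cutting nearby could make the neighbouring site more accessible or easier to unwind. Also, a lone nick is usually repaired faithfully, so the strong guide can keep nicking its site over days of plasmid expression, giving the weak one repeated chances. The resulting break has long overhangs and is likely to be repaired with an indel, whereas blunt nuclease cuts can be rejoined invisibly. The weak guide's solo score therefore isn't a ceiling for the pair.

I expect these pairs to edit substantially better than the minus-strand results suggest, with at least one plausibly approaching the strong guide's efficiency. I am moderately confident of the direction and less sure of the size. I would keep the exon, transfect all three pairs with eSpCas9(1.1)-D10A, and sequence an amplicon wide enough to capture deletions spanning both nicks. Then I would clone from the pair giving the most frameshifts, moving elsewhere only if the pairs themselves fail.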